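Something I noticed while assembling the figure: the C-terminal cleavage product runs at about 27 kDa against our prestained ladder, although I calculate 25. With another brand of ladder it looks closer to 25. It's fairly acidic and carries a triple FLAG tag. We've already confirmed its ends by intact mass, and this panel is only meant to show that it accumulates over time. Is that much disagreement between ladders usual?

Yes, a 2 kDa disagreement between prestained ladders is entirely usual at this size, and nothing here suggests a problem. The attached dyes change how the marker proteins migrate, so each manufacturer assigns apparent sizes by calibration. Those values vary with brand and gel system, and the same ladder can have different assigned sizes in Tris-glycine and Bis-Tris gels.

Your fragment may also run a little slowly in its own right. Acidic proteins tend to bind less SDS, and the triple FLAG tag adds considerable negative charge, so an apparent 27 kDa for a 25 kDa product is unremarkable. The intact mass is much more accurate than either ladder and has already settled its identity.

Go ahead with the panel. Mark the positions of the ladder actually run on that gel, using the manufacturer's values for your buffer system, and label the band by name, such as "C-terminal fragment". Name the ladder in the methods. If you want to head off a query, the legend could say, "The C-terminal fragment (25 kDa, confirmed by intact mass) migrates at approximately 27 kDa."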